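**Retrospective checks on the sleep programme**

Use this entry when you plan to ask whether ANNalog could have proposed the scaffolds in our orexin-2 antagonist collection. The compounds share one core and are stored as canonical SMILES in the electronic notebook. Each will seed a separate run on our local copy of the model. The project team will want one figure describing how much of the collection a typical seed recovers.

The notebook stores canonical strings, whereas ANNalog learned from randomised, aligned pairs. Used as exported, a seed will recover only about one scaffold in twenty. Rewriting the input makes the largest difference, so take most care over steps 2 and 3.

1. Express the core as a substructure query and match it in every compound. This identifies the atoms that must lead the string.

2. Shuffle the atoms repeatedly with RDKit's RenumberAtoms, writing each version with canonical=False. This supplies alternative spellings of the same molecule.

3. Retain one spelling per compound that opens with the core, and verify it with _smilesAtomOutputOrder. Rooting at a core atom is insufficient, because the string can wander out of the core early. Expect these inputs to lift recall to about a fifth. The model may copy early tokens and edit later ones, or it may just do better on randomised strings.

4. Hand the decoder the opening core tokens as though it had generated them. This takes recall to nearly a quarter. Inspect the prefix so that it does not lock a feature the chemists want changed.

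5. Decode by multinomial sampling, because it outperforms beam search on these inputs. A temperature of 1.2 and dropping invalid partial strings are serviceable settings, though they are not established as the best.

6. Request 5,000 outputs per seed when computing time allows, since smaller runs recover less.

7. Count the distinct known Bemis–Murcko scaffolds in each seed's outputs and divide by the number known. Remove the seed's own scaffold from both counts, because returning it is no discovery. Average across seeds.

These expectations apply to ANNalog on this kind of series, and models trained solely on canonical SMILES should keep canonical inputs. For this programme, report the average from the core-first, forced run together with its sample count.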